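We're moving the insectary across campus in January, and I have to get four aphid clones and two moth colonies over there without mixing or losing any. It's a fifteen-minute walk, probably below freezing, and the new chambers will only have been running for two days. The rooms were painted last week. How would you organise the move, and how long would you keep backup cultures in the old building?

I would split every culture, move it in two batches about a week apart, and keep backups until it has completed two good generations in the new rooms. Allow about four weeks for aphids and two to three months for most moths. Paint fumes and unproven chambers are bigger risks than the walk.

1. Ventilate the rooms with the heating on, ideally for two to four weeks after painting. Chambers draw in room air, so delay if you can still smell paint.

2. Log temperature and humidity independently for at least 48 hours, and check the light timers, alarms and high-temperature cutouts. Match the old settings, since accidental short days can induce sexual aphids or moth diapause. Put spare insects and plants in first if possible.

3. Start duplicate cultures of each clone with 20 to 30 wingless aphids on leaves in escape-proof boxes. Handle one clone at a time with its own brush, label both box and lid, and bag each separately. Save some in ethanol for genotyping if a mix-up is suspected.

4. Take moths as eggs or cushioned pupae, drawn from many parents to preserve diversity.

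5. Pack everything in an insulated box equilibrated in the rearing room, with gel packs at about 20 to 22°C. Avoid hand warmers, which can overheat it. Try the walk beforehand with just a logger, and enclose host plants too, as they chill quickly.

6. On arrival, let any cooled containers warm before opening, then cage each clone separately. Keep the same diet and plant supply.

7. Check survival daily, and compare aphid reproduction and moth emergence and egg hatch with the backups. If several cultures decline together, suspect the room or chamber and hold the second batch.

Close the old cultures only after moths reared entirely in the new building have produced fertile eggs. If you lose the old rooms sooner, borrow space in a colleague's incubator.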